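On a glucose plate, yeast carrying a potent enzyme's gene can barely grow, even though glucose is meant to shut that gene down. A little enzyme probably still gets made, and each molecule modifies many targets.

Light-controlled RNA editors have a comparable weakness. Darkness prevents recruitment of their editing enzyme, but an abundant, hyperactive enzyme edits anyway. Both systems are labelled off while retaining enough activity to matter.

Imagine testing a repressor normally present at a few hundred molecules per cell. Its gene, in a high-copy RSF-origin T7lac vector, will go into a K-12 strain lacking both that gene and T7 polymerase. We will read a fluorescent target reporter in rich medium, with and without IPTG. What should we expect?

Here too the label promises zero, and even slight activity registers when its source is plentiful or its product powerful. The absent polymerase is our glucose or darkness, while numerous plasmids and a potent repressor magnify whatever remains. Forecasting no repression would probably sell the plasmid short and prompt needless subcloning.

Such a plasmid can exceed native levels without T7 polymerase, probably using the bacterium's own. Its output can also rise with IPTG, which neither analogy predicts. Expect repression, possibly even before induction, though the evidence is too narrow to say how much. Titrate the existing plasmid first, at 0, 3, 5, 10 and 15 µM IPTG, each with an empty-vector control. Then let an immunoblot, normalized to total protein and compared with wild type, set the working dose.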